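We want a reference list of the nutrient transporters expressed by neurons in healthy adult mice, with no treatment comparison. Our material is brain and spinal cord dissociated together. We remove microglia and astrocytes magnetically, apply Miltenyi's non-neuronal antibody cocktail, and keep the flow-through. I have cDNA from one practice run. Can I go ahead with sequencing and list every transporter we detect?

Check cell-type markers in your practice cDNA before calling any transporter neuronal. The cocktail can deliver 90% purity or better, but any poorly labeled cell flows through, and leftover endothelium or oligodendrocytes would put their own transporters on your list.

Run RT-qPCR for Pecam1 and Cldn5 (endothelium), Olig2 (oligodendrocytes), Aif1 and Gfap (other glia), and Kcnj8 and Rgs5 (pericytes), comparing them with Map2 and Tubb3.

If endothelium remains, add about 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, incubate for 12 minutes at 2–8°C, and run the column as usual. If oligodendrocytes remain, try anti-O4 depletion before the cocktail. Laboratories get mixed results and the CD31 evidence is thin, so process a split suspension with and without the extra beads to see whether the unwanted markers fall.

Measure recovery too, since it ranges from a few tens of thousands of cells to 450,000 or more. Below roughly 100 ng of RNA, choose a low-input library preparation. Rare transcripts may still be missed, so an undetected transporter is not necessarily absent.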